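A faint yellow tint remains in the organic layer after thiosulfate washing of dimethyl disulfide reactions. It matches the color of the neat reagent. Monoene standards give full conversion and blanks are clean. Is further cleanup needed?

No further cleanup is needed. Dimethyl disulfide is often pale yellow and stays in the organic layer through a thiosulfate wash, so a tint matching the neat reagent is expected. With full conversion and clean blanks, you can inject as usual.

If a future sample looks darker, brown or pink, shake it with another portion of fresh thiosulfate, which will remove any color due to leftover iodine.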